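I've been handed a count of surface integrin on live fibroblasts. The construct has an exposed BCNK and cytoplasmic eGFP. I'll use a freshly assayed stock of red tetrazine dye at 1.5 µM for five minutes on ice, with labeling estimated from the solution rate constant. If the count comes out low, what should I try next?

Spoiled dye would be most people's guess, but the stock is freshly assayed. What remains is an estimate imported from a different environment, which assumes that the old rates still apply. Cast gels mislead this way about bath-printed ones, which can be far softer, probably from pores left by bath particles.

If my cells fall short of buffer as prints do of castings, I'd mistake unstained integrin for absent integrin.

On HEK293T cells, labeling can slow sharply after one or two minutes, reaching only about 20%. Reports conflict, so for fibroblasts I can only suspect it. Raising dye, time or temperature would probably buy little, and extra dye could harm them.

I'll measure the fraction instead. That means calibrating the brightness of eGFP and BCNK-reacted dye, counting both under one membrane mask, dividing eGFP by 0.8 for dark molecules, and taking the ratio.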